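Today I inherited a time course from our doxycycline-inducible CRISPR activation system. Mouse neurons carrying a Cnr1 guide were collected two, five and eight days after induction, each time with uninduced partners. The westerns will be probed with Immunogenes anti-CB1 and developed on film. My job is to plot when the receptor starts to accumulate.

I need two curves, with ~45 kDa chosen upfront as the main one. Activation can boost that faint band some two- to fivefold while the heavy ~33 kDa band stays put, so plotting the heavy band or their sum could obscure the onset. A clean knockout lane wouldn't prove that both respond. After finding linear film exposures with diluted lysate, I'll express each band, adjusted for loading, relative to its same-day uninduced average. Results elsewhere are uneven, so I'll pilot this in our system and cross-check with another antibody.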